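A column of three stained cells in a chick embryo can look just like a clone infected by a gene-delivery virus. But chickens inherit viral sequences that make the same protein, Gag, so the patch may owe nothing to the injection.

The liver cancer line HepG2 has the opposite peculiarity. It makes almost no RNA for the widespread enzyme NSD1, so an uneventful knockdown can suggest redundancy when there was probably little to remove. Each familiar stock writes its own inheritance into the result.

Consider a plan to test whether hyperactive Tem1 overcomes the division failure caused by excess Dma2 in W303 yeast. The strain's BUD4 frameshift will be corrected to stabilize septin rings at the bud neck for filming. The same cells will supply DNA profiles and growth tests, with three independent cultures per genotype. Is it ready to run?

Everything rests on one version of a laboratory stock, assumed neutral toward the process under study. Like the chick's viral genes or HepG2's missing enzyme, Bud4 can shape an outcome that gets assigned to the treatment. Here, however, correcting the peculiarity gives no neutral baseline. For unknown reasons, repair limits the rescue, so this plan would understate what Tem1 can do.

Hyperactive Tem1 restores septin removal and proliferation with either BUD4 allele, but DNA profiles show restored division only with the native truncation. The plan therefore needs eight strains: control, excess Dma2, hyperactive Tem1 and both, each with each allele. Measure DNA content and growth in all, and extend filming to at least the two truncated strains with excess Dma2. Then report septin removal, contractile ring closure, completed division and growth as four separate outcomes in each background.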